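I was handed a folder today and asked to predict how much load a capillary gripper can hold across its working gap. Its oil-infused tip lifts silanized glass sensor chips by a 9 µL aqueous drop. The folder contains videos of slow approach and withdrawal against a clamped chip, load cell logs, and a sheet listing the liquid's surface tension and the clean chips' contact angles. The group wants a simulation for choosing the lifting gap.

These recordings arise from a drop touching an oil reservoir, so oil can cloak it and travel to the chip. The tip's texture retains a continuous film, but plain glass may be only partly wetted, leaving a ridge that pins. I therefore cannot trust the clean angles or call the chip slippery. Either choice could distort the predicted load.

My most important job is extracting angle and radius at both ends against height. With a ridge, I expect the tip end to do nearly all the sliding at steady angle. The chip's radius should hardly change, while its angle falls on stretching and recovers on compression, covering about twice the dry range without plateaus.

To test that interpretation, I will cycle a sessile drop's volume on a chip before and after oil reaches it, looking for a wider range. I will estimate the oil's own contact angle, and use dyed oil to confirm transfer, since the ridge may be too small to see.

I also need the cloaked tension γ from a pendant drop. It could be about a quarter below the clean value.

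My simulation will include small ridges at both plates. At each height I will solve γ cos θ = γog cos θog − γod cos θod for θod. Here θ is the measured apparent angle, og means oil–gas, od means oil–drop, and oil angles are measured through the oil at the plate. Setting both to zero on the chip would assume complete lubrication.

Then I will check F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂) against the load cell, using one plate's contact radius and signed principal curvature radii. I will keep the tip on top, as in use, because orientation affects hysteresis.

The supporting evidence is narrow and indirect, and my model takes measured angles as inputs. Faster lifting or different chips will need fresh measurements.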